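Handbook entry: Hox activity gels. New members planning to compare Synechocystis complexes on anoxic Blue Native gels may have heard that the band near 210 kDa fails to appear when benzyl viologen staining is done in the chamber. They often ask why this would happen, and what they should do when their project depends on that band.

This form stains strongly under 100% H2, yet stays invisible with benzyl viologen in chamber gas. Hydrogen is probably too scarce there, although load, extract or timing could contribute.

1. Stain under 100% H2 with 1 mM methyl viologen to reveal the major forms. Flush the sealed vessel at a safely vented station.
2. Treat another piece likewise with 1 mM benzyl viologen, which also shows faint bands.
3. Stain a benzyl viologen duplicate in the chamber, matching extract, load and time, to isolate the gas's effect.
4. Judge absence from the pure hydrogen pieces.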